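When building dCas9-SPO11-1 to stimulate targeted meiotic crossovers in rice, the obvious way to shorten the construct is to use SPO11-1 cDNA. But in Kitaake rice, under the maize ubiquitin promoter, the cDNA fusion fails to rescue the sterile spo11-1-1 mutant. The intron-containing genomic fusion restores nearly normal fertility.

Loss of needed splice forms is a possible but unproven explanation, and the cDNA construct may instead make too little protein. Whether the failure extends to other isoforms, promoters, fusion partners or species isn't established. Failed rescue also doesn't settle whether a cDNA fusion can stimulate crossovers in plants with native SPO11-1.

Measuring crossovers holds a second surprise. Mixed parental pollen contains no true recombinants, yet digital PCR on sorted KalingaIII and Kitaake nuclei calls them anyway. Over short intervals on chromosomes 7 and 9, false recombinants can be as frequent as real ones. This background varies between experiments, from far below the true signal to several per thousand nuclei.

1. Build the fusion from genomic SPO11-1, and start there in similar systems. Expect roughly nine-tenths seed set in rescued rice lines.

2. Test function in homozygous spo11-1 nulls beside dCas9-only controls. Scoring fertility and checking anthers for full-length fusion protein works for this. Rescue alone cannot distinguish an active fusion from released SPO11-1.

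3. Plan for many hybrid transformants. Screening for fusion protein, individual guides and target binding is a workable way to choose lines, and may leave only about one in a hundred.

4. Run mixed parental pollen beside the test and wild-type hybrids in every experiment. Use about seven wells per sample, loading 1,000–2,000 nuclei per well. Expect only about a fifth to be genotyped, and pool repeated experiments.

5. Subtract the mixture's recombinant frequency, calculating fold change as (test − background)/(wild type − background). Skipping this can make a threefold increase look twofold. When background approaches the wild-type rate, type more nuclei before trusting the ratio.

With strong expression of the genomic fusion and guides, local recombination on chromosome 7 can rise about two- to threefold. Weaker expressers show no increase there or on chromosome 9, where the locus itself may resist stimulation. Don't assume that restored fertility predicts stimulation.

Results differ between labs, so check both the rescue and the pollen background in your own material. For background, aim for about 10,000 genotyped nuclei each from the parental mixture and the wild-type hybrid.

When choosing between cDNA and genomic SPO11-1 for this fusion, use the genomic sequence.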